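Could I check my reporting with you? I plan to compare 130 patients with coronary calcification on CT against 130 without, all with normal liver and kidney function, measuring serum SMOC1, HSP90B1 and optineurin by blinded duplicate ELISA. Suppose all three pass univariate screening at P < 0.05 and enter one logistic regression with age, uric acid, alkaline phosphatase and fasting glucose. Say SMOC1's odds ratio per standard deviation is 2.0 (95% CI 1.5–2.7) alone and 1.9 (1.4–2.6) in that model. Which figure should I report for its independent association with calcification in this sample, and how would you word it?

Your two figures answer different questions. The 2.0 includes whatever SMOC1 shares with age and the other predictors, while the 1.9 describes its association with those held constant. If SMOC1 were merely standing in for them, adjustment would pull its odds ratio towards 1. It barely moves, losing only about 7% on the log scale.

I did consider whether the three proteins and the clinical variables might be correlated enough to make the coefficients unstable. That would show up as a much wider interval. Working back from your limits, the standard error of the log odds ratio is roughly 0.15 alone and 0.16 adjusted, whereas troublesome collinearity would roughly double it or worse. It isn't a problem for SMOC1 here.

The ELISA itself responds to antibody binding, so I also asked whether something else in the cases' serum could raise the signal. Reduced clearance is an obvious candidate, but normal kidney and liver function makes a large difference unlikely. Interfering antibodies would have to be concentrated in the calcified group to create this association, and nothing suggests that. Sporadic interference would tend to weaken it.

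Report the adjusted 1.9, with the unadjusted figure alongside for context. I would write: "In this sample, higher serum SMOC1 was associated with the presence of coronary calcification independently of age, uric acid, alkaline phosphatase, fasting glucose, HSP90B1 and optineurin (adjusted odds ratio per standard deviation 1.9, 95% CI 1.4–2.6; unadjusted 2.0, 95% CI 1.5–2.7)." Give the standard deviation in concentration units, and describe the univariate screening in your methods.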